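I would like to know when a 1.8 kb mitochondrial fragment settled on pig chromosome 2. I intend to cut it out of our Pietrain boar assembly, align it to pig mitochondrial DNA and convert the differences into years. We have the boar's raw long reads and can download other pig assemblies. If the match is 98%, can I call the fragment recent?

Not yet. Some pig assemblies show certain insertions at about 2% divergence where most show about 10%, making them look five times younger. Find your locus by its nuclear flanks in many assemblies, ideally from different pipelines, and align every copy to one mitochondrial genome. If identities agree, date it normally. If yours is several points higher, build a consensus from raw reads entering from unique flanks. Should that be more diverged, try dating it first, though this fix is unproven. If it matches, accept the sequence, but base the age on the other copies too.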